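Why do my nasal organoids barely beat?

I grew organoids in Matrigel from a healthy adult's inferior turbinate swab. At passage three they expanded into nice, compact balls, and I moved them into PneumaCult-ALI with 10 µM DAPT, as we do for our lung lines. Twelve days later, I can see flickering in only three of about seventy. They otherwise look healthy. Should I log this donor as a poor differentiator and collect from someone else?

Calling this donor a poor differentiator could blame the cells for a problem with their geometry. Cilia face inward in Matrigel. Your lung organoids already have a cavity, but nasal ones mostly grow solid, which probably leaves cilia no room. Look for lumens before changing donors or extending DAPT.

Take a fresh culture about ten days after splitting and photograph it. Give it four days in Advanced DMEM/F-12 with just 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks, changing the medium halfway. Leave out growth factors, DAPT and other inhibitors. You should then see more hollow organoids with wider cavities.

Now move to complete PneumaCult-ALI, including supplements, heparin and hydrocortisone, plus 10 µM DAPT, renewed every second day. After another 6–10 days, expect dense beating along the luminal edge at about 400×. Keep counting all organoids as you did, and confirm with acetylated tubulin staining.

The benefit has not been quantified and other labs have had mixed results, so switch a sister well directly to see whether it helps your line.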